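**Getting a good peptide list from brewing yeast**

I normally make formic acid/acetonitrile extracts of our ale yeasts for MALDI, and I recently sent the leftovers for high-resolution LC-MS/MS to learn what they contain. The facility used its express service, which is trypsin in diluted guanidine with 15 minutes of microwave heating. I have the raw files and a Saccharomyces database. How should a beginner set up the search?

**Accepted answer**

The setting most likely to matter is "maximum missed cleavages", and I would begin with five. An express digest can skip so many cutting sites that most peptides remain long. At the usual value of two, the software never tries many of those sequences, and nothing in its report tells you they were there.

You can see them in the raw data, however. Calculate mass as z × (m/z − 1.0073), where z is charge, for each fragmented ion, including those without a match. Well-digested material has only a small minority above 3,000 Da.

Let the search reach about 6,000 Da, and relax its length and charge restrictions to suit your ions. Repeat one representative file at each value from two to five, always at a 1% false discovery rate, and go higher if it is still improving. Adopt the smallest value that gets nearly all the peptides, checking that the additions contain skipped sites and beat decoys convincingly.

For bacteria prepared this way, two- to threefold more peptides is a reasonable expectation. Yeast is less certain, and those repeat searches will tell you.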